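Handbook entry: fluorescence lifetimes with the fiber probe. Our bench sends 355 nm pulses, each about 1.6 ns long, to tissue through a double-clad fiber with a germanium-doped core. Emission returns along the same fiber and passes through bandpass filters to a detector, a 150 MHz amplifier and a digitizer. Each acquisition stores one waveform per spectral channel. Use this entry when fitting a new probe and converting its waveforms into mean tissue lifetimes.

The fiber fluoresces in the same bands as tissue, so filters cannot remove its light. With a cladding launch, however, that light comes mainly from the input end as an early burst. Tissue emission arrives one round trip later and can be selected by time.

1. Couple into the inner cladding, keeping light out of the core as far as possible, because the doped core is the likely source of the background.
2. Start with about 1.6 m of fiber so that the burst has time to fade. The delay is Δt = 2nL/c, for group index n, length L and vacuum light speed c, or about 10 ns per meter.
3. Record saline and then a fluorescent sample. This identifies the signal, which appears near Δt only with the sample.
4. Open a time gate in the valley before that pulse, keeping its entire rise and five to seven lifetimes of decay. This step matters most, since a burst supplying a tenth of the integrated light would shorten the result by about 1.6 ns.
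5. Subtract the constant baseline, which would otherwise shift the centroid. Within the gate, compute τ = ΣtI(t)/ΣI(t) − t₀, where I is the signal at time t. Obtain t₀ in each channel as a reference dye's gated centroid minus its known lifetime, to account for instrument and transit delays.
6. Confirm that saline is flat within the gate, the burst does not saturate the detector, and τ holds steady as tip distance changes. Then measure an independent standard to test the calibration.

If the blank is still falling inside the gate, lengthen the fiber or subtract the blank. Avoid slow detectors, which merge the pulses, and fluorescent glue or sheathing at the tip, whose light arrives with the tissue's. Experience with this approach is limited, so verify every new probe.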